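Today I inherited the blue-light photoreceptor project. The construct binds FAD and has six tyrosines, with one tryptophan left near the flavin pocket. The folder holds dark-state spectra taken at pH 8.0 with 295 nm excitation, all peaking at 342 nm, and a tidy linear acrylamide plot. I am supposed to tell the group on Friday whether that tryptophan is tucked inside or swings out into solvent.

A quick verdict of "partly exposed" would credit the tryptophan with light that may come from tyrosinate. If one of those tyrosines has a pKa of 8, it is half ionized in this buffer, absorbing at 295 nm and emitting at 340-345 nm. A buried tryptophan plus that background could give my spectrum. The straight plot is no comfort, because its slope would average the emitters and could be too high or too low.

So my first job is the tryptophan-to-phenylalanine mutant, scanned at the same concentration, pH and settings. If it barely emits, I can use the existing data. Otherwise I will titrate its absorbance at 295 nm alongside free tyrosine, watching for unfolding, impurities and flavin changes. That only supports an assignment, and I cannot assume how much the quenching is distorted without measuring it.

With an emitting mutant, I will put 7-azatryptophan at the site, excite at 310 nm and collect near 380 nm. Unlabelled protein must show no band, and the labelled photocycle must be normal. An anisotropy correlation time around 1 ns would then indicate mobility, which suggests exposure without proving it. On Friday I will call the question open.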